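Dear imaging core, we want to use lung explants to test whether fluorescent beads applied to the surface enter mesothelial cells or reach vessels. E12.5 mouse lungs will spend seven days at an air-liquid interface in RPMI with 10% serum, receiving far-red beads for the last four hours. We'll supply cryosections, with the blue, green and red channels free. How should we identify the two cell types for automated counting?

Spectral overlap should be easy to avoid, as your beads have the far-red channel to themselves.

The weak point is assigning cell identity in long-cultured tissue with stains characterised in vivo. Software accepts whatever a stain tells it, so cells that have changed their expression get misclassified. Beads in unlabelled surface cells would be counted as outside the mesothelium, and you might conclude that it takes up none.

WT1 and ALDH1A2 are both unfaithful in these cultures even without treatment, as is KDR. The reason is unknown and the evidence modest, but EMCN holds up, along with ACTA2, TAGLN and POSTN.

Please send independent bead-free day-seven explants and uncultured E14.5 lung for one staining run. We'll try EMCN for the vessel mask. Unless those explants validate a mesothelial marker, we'll report beads by depth from the surface, and won't treat a missing outline as bead damage. Calling the uptake mesothelial would then need a validated lineage label.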